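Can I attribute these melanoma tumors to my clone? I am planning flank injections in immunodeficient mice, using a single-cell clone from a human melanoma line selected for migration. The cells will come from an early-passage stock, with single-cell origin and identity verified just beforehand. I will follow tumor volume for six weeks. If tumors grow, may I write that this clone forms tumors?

Yes. Attribution becomes a problem when a selected population is injected without cloning. Such a pool can keep its trait while harboring many parental-like cells, which can produce nearly all the tumors. You would then need a marker to compare the populations' shares in the inoculum and each lesion.

Your cells all descend from one recently verified founder, so no leftover parental cells come along from the selection. Run the injections as planned, and report any resulting tumors as formed by that clone.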